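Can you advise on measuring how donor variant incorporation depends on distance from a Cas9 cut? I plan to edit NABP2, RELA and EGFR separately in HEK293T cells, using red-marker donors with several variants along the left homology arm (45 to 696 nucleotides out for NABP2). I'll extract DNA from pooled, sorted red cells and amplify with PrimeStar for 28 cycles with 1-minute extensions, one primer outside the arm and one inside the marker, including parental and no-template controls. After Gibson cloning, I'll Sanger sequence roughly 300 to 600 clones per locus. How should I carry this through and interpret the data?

I first ask what each sequence represents. It is one PCR molecule joining the genomic flank to the marker, which should come from a targeted allele. Unedited alleles and free or randomly integrated donor each carry only one primer site, so neither amplifies exponentially alone.

Could I see a gradient if cells made none? An unfinished strand from an unedited allele could prime on a marker-bearing template, giving wild-type sequence distally and donor sequence near the cut. That would mimic declining incorporation. However, those strands accumulate only linearly, and template switching mostly happens late, when true amplicons vastly outnumber them. A minute is also generous for PrimeStar if the product is around a kilobase. I expect a small contribution unless residual donor is very abundant, although parental and water controls cannot measure it.

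Late switching between true amplicons is more likely. It reshuffles variants while largely preserving the frequency at each position, so it threatens conclusions about individual tracts much more than the distance curve.

I would go ahead, allowing donor to dilute out before extraction and pooling several PCRs with ample genomic template. I would also process parental DNA mixed with donor, which should give no junction product, and a mixture of fully variant and variant-free junction templates in parental DNA at realistic copy numbers, which measures switching. For each position, I would plot the fraction of readable clones carrying the variant against distance from the cut, keeping loci separate. Sampling uncertainty will be roughly four to six percentage points at 95% confidence near 50%, provided many independent alleles were sampled. I expect incorporation to fall with distance and would read that as real, conditional on marker integration. I would interpret patchy tracts biologically only where they exceed the mixing control.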